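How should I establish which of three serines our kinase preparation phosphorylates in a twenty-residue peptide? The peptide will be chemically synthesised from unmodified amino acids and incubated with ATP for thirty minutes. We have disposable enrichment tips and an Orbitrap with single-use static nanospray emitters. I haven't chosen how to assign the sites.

You want to infer what an enzyme did from the end product alone, which goes wrong if the same mark can arrive by another route. With bacterially expressed substrates, some labs, though not all, find intermittent phosphosites without adding kinase. Those substrates need checking against replicated ATP-only reactions.

The suspected routes require a living host, enzymes purified along with the substrate, or residue from earlier samples. Your peptide has never been in a cell, and your tips and emitters see only one sample each. The preparation you are asking about is the only source of kinase activity.

So map it in the ordinary way. Enrich replicate reactions, isolate the ion that has gained 80 Da, and fragment it. Look for fragments that separate the three serines, and assign the reproducibly localised sites to your kinase preparation.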